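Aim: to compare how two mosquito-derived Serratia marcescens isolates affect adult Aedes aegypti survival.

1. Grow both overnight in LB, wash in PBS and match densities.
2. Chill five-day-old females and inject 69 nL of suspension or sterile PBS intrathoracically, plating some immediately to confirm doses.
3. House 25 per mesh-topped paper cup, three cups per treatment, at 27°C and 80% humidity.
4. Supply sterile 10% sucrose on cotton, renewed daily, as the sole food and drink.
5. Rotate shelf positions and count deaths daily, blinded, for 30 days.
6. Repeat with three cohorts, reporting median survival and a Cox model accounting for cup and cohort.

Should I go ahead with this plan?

Let's trace the bacteria from the flask to the death count. Washing removes spent medium and most secreted toxins, so carryover is unlikely to explain killing. Equal densities can conceal different viable counts, and some inoculum can stay in the needle or leak from the wound, but immediate plating checks the delivered dose. The PBS group covers chilling and injury.

The needle then places the bacteria directly in the haemolymph. An isolate carried harmlessly in a mosquito's gut can behave very differently there, because Serratia marcescens often withstands insect defences and grows quickly at 27°C. The density is unspecified, but an optical density of one would deliver roughly tens of thousands of cells in 69 nL. Even a hundred cells, doubling roughly hourly, could reach millions within a day if poorly controlled.

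We could therefore lose nearly all infected mosquitoes between two daily checks. If one isolate killed at ten hours and the other at twenty, both would have a recorded median of one day. A Cox model cannot recover the order of those deaths, and further cohorts would repeat the same tie. We might call the isolates equivalent despite a twofold difference in survival time.

Bacteria could also pass from mosquitoes onto the sucrose and be swallowed by cupmates. Daily renewal limits growth there, treatments occupy separate cups, and oral exposure should add little to an established body cavity infection. Sucrose alone can sustain females for 30 days, so starvation is unlikely.

I would go ahead after two changes. First, pilot tenfold dilutions of both isolates and choose a shared low dose that infects reliably while spreading out deaths. Second, count every two to four hours through the period of rapid mortality. I am fairly confident that daily counts risk hiding a difference, although these isolates may prove milder than expected.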